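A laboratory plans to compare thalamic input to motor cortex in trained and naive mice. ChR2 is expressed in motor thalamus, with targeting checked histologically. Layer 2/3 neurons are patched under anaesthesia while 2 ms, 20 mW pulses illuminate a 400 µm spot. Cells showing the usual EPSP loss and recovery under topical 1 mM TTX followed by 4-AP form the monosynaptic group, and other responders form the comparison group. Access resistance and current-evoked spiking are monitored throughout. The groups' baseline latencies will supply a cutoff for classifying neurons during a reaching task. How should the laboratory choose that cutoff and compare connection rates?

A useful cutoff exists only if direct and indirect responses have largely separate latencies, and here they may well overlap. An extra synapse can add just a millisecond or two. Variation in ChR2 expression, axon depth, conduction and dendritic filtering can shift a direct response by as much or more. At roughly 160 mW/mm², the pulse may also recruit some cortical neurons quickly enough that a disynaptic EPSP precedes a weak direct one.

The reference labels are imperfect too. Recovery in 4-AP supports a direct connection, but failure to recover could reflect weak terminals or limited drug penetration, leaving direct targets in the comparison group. The other half of the definition deserves the same scrutiny: could a direct input fail to disappear in the first place? Current-evoked spiking gives an independent test of the block, so a surviving EPSP need not mean that TTX failed.

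The answer rests on a small body of experimental data, since theory allows either outcome. In living cortex under bright light, direct EPSPs usually remain in TTX alone, and indirect ones are lost. Why slices differ is uncertain. Demanding loss followed by recovery would therefore risk mislabelling the connected cells and creating latency overlap. A few light trials after spikes are abolished, with no other drug present, would expose the problem.

The laboratory should regroup cells by persistence or loss in TTX, dispense with 4-AP, and fit one cutoff to their pre-drug onsets. It should test that cutoff on held-out trained and naive mice, relying on TTX if it classifies poorly. Connection rates should be compared as shares of all tested cells, allowing for clustering by mouse.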